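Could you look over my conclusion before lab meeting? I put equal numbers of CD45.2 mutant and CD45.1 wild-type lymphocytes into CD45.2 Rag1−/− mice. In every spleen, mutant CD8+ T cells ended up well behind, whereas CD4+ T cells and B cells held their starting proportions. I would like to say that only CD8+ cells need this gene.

Your losing cells are also your CD45.2 cells. In these hosts, even wild-type CD45.2 CD8+ cells can reproducibly trail two- to tenfold while CD4+ and B cells stay balanced. Evidence for this is limited, so measure it yourself.

Repeat with a parallel group receiving CD45.2 wild-type littermate cells, matching competitors, hosts, sex, dose and harvest day. For each mouse, divide the harvest CD8+ CD45.2/CD45.1 ratio by its input value and take log2. The mutant mean minus the control mean estimates the gene effect. Until then, present the skew as confounded with congenic background.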